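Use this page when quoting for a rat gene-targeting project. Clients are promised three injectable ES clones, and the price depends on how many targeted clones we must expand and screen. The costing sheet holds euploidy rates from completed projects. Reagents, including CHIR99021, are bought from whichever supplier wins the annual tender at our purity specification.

1. Check who supplied the CHIR99021 behind the sheet's rates. A different source can double aneuploidy or worse in about three passages while cultures look normal, potentially requiring 1.5–3 times as many clones. Evidence on how commonly this occurs is lacking, so test each new source before quoting.
2. Keep client cells out of the untested product, since chromosome losses are permanent.
3. Grow halves of one karyotyped vial for at least three passages in media differing only in supplier. This isolates the product's effect.
4. Examine about 55 G-banded metaphases from each, blind, because twenty expose only gross differences.
5. Calculate p_old − p_new ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], for euploid fractions p and metaphase counts n. Approve the product only if it meets our injection threshold and this interval excludes an unacceptable drop. Otherwise, score more cells or retain the proven supplier.
6. Cost 3/p targeted clones plus contingency, using the fresh fraction as an estimate of clone yield. Include pre-injection karyotyping, and record supplier and lot for future quotes.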